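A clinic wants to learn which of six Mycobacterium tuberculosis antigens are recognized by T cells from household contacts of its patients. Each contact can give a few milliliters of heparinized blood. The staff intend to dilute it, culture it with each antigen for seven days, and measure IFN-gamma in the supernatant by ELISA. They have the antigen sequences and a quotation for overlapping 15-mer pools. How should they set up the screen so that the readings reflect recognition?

Start from how a day-7 reading arises. Few cells in the well recognize any given antigen, so the signal depends on those cells being stimulated, dividing, and secreting for days. The reading therefore reflects both recognition and how long the antigen lasts.

Diluted blood still contains proteases, which probably destroy short peptides early. An overnight assay needs only brief stimulation, so pools work there. Over a week, the same pools can give almost nothing in a sensitized donor. Whole protein appears to last longer, so the clinic should order recombinant proteins and keep peptides for overnight assays or isolated mononuclear cells.

The remaining steps follow from that choice.

1. Bacterially made protein can carry endotoxin, which can inflate the signal. Calculate EU/mL = EU/mg × µg/mL ÷ 1,000, and aim below about 0.1 EU/mL. At 5 µg/mL, this requires less than 20 EU/mg.
2. Dilute blood 1:5 in RPMI with glutamine. Mix 100 µL with 100 µL of 10 µg/mL protein, giving 1:10 blood and 5 µg/mL antigen. Pilot this volume, because experience comes from 1 mL cultures.
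3. Include medium, mitogen, a known antigen as protein, and an irrelevant protein made the same way. Mitogen shows that cells are alive and responsive, but cannot show that antigen survived.
4. Incubate for seven days at 37°C in 5% CO₂, harvest the supernatant, and subtract each donor's medium value.

The evidence is preliminary, degradation is unproven, and laboratories report mixed results. Before screening, therefore, test the known antigen in both formats, overnight and at seven days, in sensitized and unexposed donors. Peptide responses confined to the overnight assay suggest a format artifact. Protein responses in unexposed donors suggest contamination or cross-reactivity, so set positivity thresholds from those donors. Rank the six candidates only within one format.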